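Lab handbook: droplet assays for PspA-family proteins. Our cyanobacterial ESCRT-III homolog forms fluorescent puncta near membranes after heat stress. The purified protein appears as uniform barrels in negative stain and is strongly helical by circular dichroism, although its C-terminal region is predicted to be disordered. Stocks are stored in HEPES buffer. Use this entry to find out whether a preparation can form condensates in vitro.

What appears in a crowded sample depends on the particles you started with. Barrel assembly can fold and occupy flexible segments, so adding PEG to the stock may yield clumped barrels even when free subunits would form droplets. Control the assembly state first.

1. Titrate urea while monitoring light scattering and circular dichroism. Choose the least that dissociates barrels and spares the core, because urea also weakens condensation. Disassembly itself costs some helicity. Do not proceed if the core unfolds first or condensation depends on oligomers.

2. Premix protein with urea so that subunits are free when the crowder arrives. For a 3 M target, prepare 64 µM protein in 4 M urea and 20 mM HEPES, pH 7.6. These amounts rest on one protein, so let your titration overrule them.

3. Add an equal volume of 2 M urea, 200 mM NaCl and 20% (w/v) PEG 8000 in the same buffer. This gives 32 µM protein, 3 M urea, 100 mM NaCl and 10% PEG. Omitting urea here would leave only 2 M and could permit reassembly.

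4. At room temperature, read turbidity at 350 nm at five minutes and use differential interference contrast at fifteen. Score from images, because barrels, clumps and droplets all scatter.

5. Include protein in buffer only, urea only and PEG with salt, to separate their effects. Where available, run an assembly-defective mutant too. Its condensation without urea indicates that denaturation is unnecessary.

6. Map protein and salt concentrations, ideally with the mutant, since urea probably shrinks the droplet region.

7. Check fusion, wetting or bleaching recovery, because round objects can be partly gelled.

Record a positive as a capacity to condense. Identifying the puncta requires evidence from cells.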